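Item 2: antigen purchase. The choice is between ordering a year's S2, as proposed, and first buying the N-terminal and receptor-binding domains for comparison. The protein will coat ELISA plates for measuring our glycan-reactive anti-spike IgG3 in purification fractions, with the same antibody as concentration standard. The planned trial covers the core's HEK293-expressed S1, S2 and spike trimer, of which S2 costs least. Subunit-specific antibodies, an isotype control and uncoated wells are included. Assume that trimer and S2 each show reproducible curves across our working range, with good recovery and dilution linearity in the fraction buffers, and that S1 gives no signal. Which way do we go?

An ELISA well is typically coated with about 100 ng of antigen, so a plate takes roughly 10 µg and a milligram covers about a hundred plates. Even small orders of the two extra domains would supply far more than a comparison needs, and would cost a delivery wait and another trial. What could they reveal that would change the purchase?

Both the N-terminal and receptor-binding domains lie within S1, which gives no signal. Provided its subunit-specific antibody confirms coating, that is a real negative. An isolated domain might expose or process a glycan differently, but even then it would only offer an alternative to an antigen that already works.

Is it suspicious that a glycan-reactive antibody ignores S1, which has about thirteen N-linked sites to the nine on S2? Not particularly. Recognition depends on glycan type and spacing more than on total number. The trimer signal agrees with an epitope on S2, while the isotype control and uncoated wells address nonspecific sticking.

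Could the fractions overwhelm the assay? They may contain antibody at micrograms to milligrams per millilitre, against a working range probably in the nanograms to low micrograms, so the richer ones will be diluted heavily. Salt, acid and competing host glycoproteins fall with that dilution. Weak fractions get less protection, but good recovery and linearity in the actual buffers answer the buffer concern directly.

The strong avidity possible with IgG3 could distort a comparison with a different antibody. Here the standard is the same molecule, so affinity and detection efficiency largely cancel. The trimer's more native structure likewise buys nothing for a concentration measurement when both curves are reproducible across the required range.

That leaves the risk that glycosylation differs between preparations. A standard curve on each plate absorbs modest shifts, although it could not rescue a preparation lacking the epitope. This bears only on how the order is worded.

Order the year's S2 as the same HEK293-expressed material tested, ideally from that lot, and skip the two domains.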